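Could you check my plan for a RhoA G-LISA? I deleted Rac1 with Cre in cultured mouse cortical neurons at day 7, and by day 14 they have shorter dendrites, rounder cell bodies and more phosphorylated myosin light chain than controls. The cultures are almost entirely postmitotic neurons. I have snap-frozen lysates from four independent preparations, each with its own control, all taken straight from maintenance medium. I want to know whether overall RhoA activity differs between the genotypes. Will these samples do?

Your neurons are postmitotic, so these samples will do. Ordinary lysates can mislead when a mutant divides abnormally, because a RhoA increase confined to G2 is diluted by cells in other phases. Such cultures need synchronized fractions, but yours have no mixture of phases to separate.

Thaw the lysates on ice, equalize protein, and run the G-LISA with a buffer blank and a positive control. Compare each knockout with the control from its own preparation, treating the four preparations as your replicates, and blot for total RhoA alongside.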